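**Comparing cell density in retinal flat mounts of unequal size**

When comparing ganglion cells between groups of retinas, it is natural to divide each count by the mount's own area and assume that this corrects for size. But the result depends on how much periphery the mount includes. In Brn-3a-labelled flat mounts from 32-week-old Zucker diabetic fatty (ZDF) rats and lean controls, density is about three to six times higher in central and mid-peripheral retina than at the edge. Leaving out the cell-poor periphery raises mean density with no change in the cells or the counting. Expect a rise of nearly a fifth when the outer 30% of the area is left out.

Diabetic ZDF mounts tend to be smaller than lean ones and slightly denser over their own outlines. Greater loss of periphery during dissection is a possible explanation, but it isn't established, and the retinas could simply be smaller. Any tissue that is lost also lowers the total count, but don't assume that a smaller mount holds fewer cells.

Compare density in the region shared by all mounts, and report it beside whole-mount density. Mark the superior pole at dissection and align the maps on the optic disc. One way that works to close the relief cuts is to bin pixels into 1 µm rings around the disc, order each ring by angle from superior, and drop the empty pixels. Then average each retina's density over the area present in every mount.

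Expect this to exclude the outer 30% or so of the combined outline and to narrow a diabetic excess of about a tenth to a few percent. Neither measure shows a significant diabetic difference in ZDF rats at this age, and their accuracy against true density isn't established.

The shared region is the same anatomical region only if the retinas began the same size, and it says nothing about the excluded periphery. It is the place to start for other species, diseases and cell types with a density gradient, although its benefit there, including whether it uncovers real cell loss, isn't established. Whole-mount density remains adequate when mounts are complete and similar in size, or when density is uniform.

Plot mount area by group and inspect each rim for an intact ora serrata, ideally blind to group. Smaller mounts with intact rims point to smaller eyes or shrinkage, which calls for total counts or regions scaled to the disc-to-ora distance.

When mounts differ in coverage, compare the shared, disc-aligned region before reading a density difference, or its absence, as evidence about cell survival.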